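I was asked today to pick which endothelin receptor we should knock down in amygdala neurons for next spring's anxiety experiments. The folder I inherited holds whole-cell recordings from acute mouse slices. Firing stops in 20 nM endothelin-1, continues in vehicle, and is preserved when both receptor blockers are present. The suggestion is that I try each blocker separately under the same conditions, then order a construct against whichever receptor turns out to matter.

Before ordering anything, I need to know that this response belongs to neurons. These slices have contractile vessels, and 20 nM is well into the range that constricts them and wrecks recordings. Total silence could be movement or injury. Vehicle wouldn't reproduce that, and the blockers could be rescuing firing by protecting the vessels. Following the suggestion might have me targeting a vascular receptor in neurons.

So the concentration has to come down about a hundredfold first. I'll film a big vessel near my pipette at 50, 100 and 200 pM, changing slices each time. I want the top dose with unchanged diameter, no drift and series resistance within 15% over 30 minutes. The evidence for 200 pM is slim, so my own images will decide.

If firing is partly reduced there, I'll test 2 nM BQ-788 for ETB and 1 nM BQ-123 for ETA. Each also needs testing alone, since BQ-788 can raise firing by itself. ETB is my expectation in amygdala, but the order waits for those recordings.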